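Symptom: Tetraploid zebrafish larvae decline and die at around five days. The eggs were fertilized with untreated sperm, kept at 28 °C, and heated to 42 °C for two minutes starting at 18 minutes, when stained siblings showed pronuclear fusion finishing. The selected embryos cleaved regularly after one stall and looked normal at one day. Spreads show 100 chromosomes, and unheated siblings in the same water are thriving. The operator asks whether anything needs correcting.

Likely cause: This is the expected lifespan of tetraploid zebrafish.

Reasoning: Shock timing deserves suspicion when heat lands on converging pronuclei or early mitosis. Such embryos may double their genomes efficiently and yet be deformed or dead by the next day. The remedy in that case is to move the shock into the short interval between fusion and first prophase.

Here, staining already places the shock at that interval, and the larvae in question were normal at one day. The chromosome count confirms four sets, compared with the diploid count of 50, and the thriving siblings argue against a husbandry problem. Tetraploids die by about five days whenever the shock is given, so the straightforward reading holds.

Action: Keep the present start time, since another timing series will not extend survival. Schedule measurements for the first few days, before the decline, and set a humane endpoint under your animal protocol. Continue to judge batches by day-one morphology and chromosome spreads, with unheated siblings alongside. Do not plan on raising these larvae as breeding stock.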